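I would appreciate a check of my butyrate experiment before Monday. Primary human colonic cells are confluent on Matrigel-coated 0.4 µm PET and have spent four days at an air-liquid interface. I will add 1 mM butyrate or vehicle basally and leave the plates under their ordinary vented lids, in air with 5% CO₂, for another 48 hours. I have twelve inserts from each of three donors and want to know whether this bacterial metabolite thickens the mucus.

Your present inserts suit this experiment. That membrane becomes a problem when a drained apical surface is made anaerobic, especially with live bacteria, and then an anchored collagen film on 8 µm PET is warranted. Your cultures stay in incubator air and receive only a dissolved metabolite, so proceed as planned.

Randomly assign six inserts per donor to butyrate and six to vehicle, matching pH and spreading both groups across the plate. Keep vasoactive intestinal peptide and growth factor concentrations identical, since withdrawing growth factors can itself thicken mucus while lowering viability.

At 48 hours, gently add 1 µm fluorescent beads, allow the same settling time for every insert, and collect confocal stacks. Measure the distance from cells to beads at fixed central and peripheral positions, with the treatment labels hidden. Record coverage and viability as routine checks.

Average the positions within each insert, then compare treatment with vehicle within each donor. Report all three donor differences, because the donors are your biological replicates.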